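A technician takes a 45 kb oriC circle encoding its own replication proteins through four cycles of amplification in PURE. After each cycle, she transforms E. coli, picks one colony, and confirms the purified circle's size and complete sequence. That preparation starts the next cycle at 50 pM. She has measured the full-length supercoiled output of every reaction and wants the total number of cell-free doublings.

Smaller circles accumulate when they form during replication and travel onward in the transferred mixture. That is when dextran is worth trying. Here, each input is a verified clone, so byproducts are discarded between cycles and their advantage cannot compound. Her procedure needs no change.

After d doublings, output equals input multiplied by 2^d. Each reaction therefore contributes d = log2(output/50 pM), with output expressed in pM. She should add the four values and report that sum, which excludes the copying that occurred inside bacteria.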